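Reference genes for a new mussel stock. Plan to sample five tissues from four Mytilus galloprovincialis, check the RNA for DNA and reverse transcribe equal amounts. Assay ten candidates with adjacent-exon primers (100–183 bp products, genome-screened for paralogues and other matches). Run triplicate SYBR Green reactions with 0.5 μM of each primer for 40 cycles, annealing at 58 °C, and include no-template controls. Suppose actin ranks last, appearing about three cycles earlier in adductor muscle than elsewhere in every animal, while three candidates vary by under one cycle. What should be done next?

Three cycles is about eightfold at good efficiency, so I first ask whether adductor could really hold that much more actin message. It easily could, since it is a tissue devoted to contraction, and the shift appears in every animal.

Could it instead reflect more cDNA or less inhibition in the adductor samples? That should move the other assays too, yet three candidates stay within one cycle on equal RNA input. Genomic DNA is similarly unconvincing. The RNA was checked, and contamination would have to contribute about seven times the signal of an abundant transcript, in just one tissue.

I also wonder about the primers, because actins form a conserved family and mussels are highly polymorphic. The genome screen makes substantial paralogue amplification unlikely, and even if a muscle isoform contributed, this assay would still be unsuitable as a reference. Primer-site variants would mainly produce differences between animals, whereas this difference follows the tissue. Neither possibility gives me a reason to rescue actin or repeat the screen.

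I would therefore drop actin for comparisons across tissues and take the three stable candidates forward. If it hasn't been done already, I would confirm a single product and measure efficiency on a cDNA dilution series for each, aiming for about 90–110%. I would then use geNorm or NormFinder on the existing data to see whether two or all three are needed, favouring genes from different cellular functions. Targets can then be normalized to the geometric mean of their efficiency-corrected quantities. That gives a sound reference set for these five tissues in this stock, with stability rechecked if later work adds a treatment or a different reproductive stage.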